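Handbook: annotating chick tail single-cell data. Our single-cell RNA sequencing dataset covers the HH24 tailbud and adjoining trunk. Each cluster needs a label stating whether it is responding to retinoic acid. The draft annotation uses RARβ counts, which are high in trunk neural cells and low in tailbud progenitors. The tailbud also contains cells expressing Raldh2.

Such counts arise because late chick tailbud cells express little RARβ even while responding to retinoic acid.

1. Annotate tailbud clusters provisionally with Crabp2. This target has different response elements (DR1/DR2 instead of DR5) and reveals activity that RARβ misses.
2. Culture matched tailbuds for 24 hours with vehicle or 5 µM RAR and RXR antagonists, then measure Crabp2. Trunk counts cannot establish a marker's sensitivity in the tail.
3. Confirm the labels where blockade lowers Crabp2. Leave negative clusters unresolved, since this gene may also miss activity.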